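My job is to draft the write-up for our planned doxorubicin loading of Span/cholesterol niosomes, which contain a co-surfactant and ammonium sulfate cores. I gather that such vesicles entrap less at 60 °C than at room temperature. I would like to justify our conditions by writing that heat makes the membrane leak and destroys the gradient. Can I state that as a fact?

I can be firm about the effect, but leakage is only its likely cause. An entrapment figure shows how much drug pellets, without showing what happened to the gradient. Nor can I credit the gradient for Tris doubling the PBS figure, since much uptake in Tris occurs without one and might be bound or precipitated drug.

I will write: "Loading will proceed for one hour at room temperature in pH 9 Tris. Heating to 60 °C roughly halves measured entrapment in this buffer, probably because the membrane leaks and loses its gradient."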